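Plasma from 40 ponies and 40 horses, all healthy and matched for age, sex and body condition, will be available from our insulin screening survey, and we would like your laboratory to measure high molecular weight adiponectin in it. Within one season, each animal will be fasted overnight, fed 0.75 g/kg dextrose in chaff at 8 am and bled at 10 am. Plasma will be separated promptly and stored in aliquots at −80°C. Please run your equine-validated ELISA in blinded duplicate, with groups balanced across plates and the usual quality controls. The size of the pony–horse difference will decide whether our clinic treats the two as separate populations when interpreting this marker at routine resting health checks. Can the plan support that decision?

The decision requires the pony–horse difference in high molecular weight adiponectin at rest, so each step must preserve that quantity.

Matching deals with age, sex and body condition, while a single season and a fixed sampling hour limit variation due to timing. Prompt separation and frozen aliquots protect the multimers. A validated ELISA, run blind with groups balanced across plates, gives little opportunity for an analytical difference between groups.

The dextrose remains. It is present for the insulin survey, but it also means that every sample is taken two hours into a deliberate metabolic challenge, whereas the clinic will interpret samples from unchallenged animals. An identical dose per kilogram does not make this effect cancel. Ponies tend to mount larger insulin responses to oral sugar than horses do, even at similar body condition, so the internal stimulus may differ along the very division being tested.

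The next question is whether adiponectin could move within two hours. It is abundant and turns over much more slowly than insulin, which argues for a modest change, possibly a negligible one. However, insulin acts on adipocyte secretion, including the release of stored adiponectin, and nothing stated establishes that the high molecular weight fraction stays constant in both groups after this dose. Because the decision rests on the size of the difference, even a modest unequal shift could carry it across the clinic's threshold in either direction.

The 10 am samples cannot resolve this risk. Assay controls would confirm an accurate measurement of the post-challenge concentration without revealing the resting one. Adjusting for insulin would also fail, because insulin responsiveness may be related to true resting adiponectin, and the adjustment could remove part of the real difference.

As written, the plan supports a comparison after dextrose, but leaves its application to resting checks untested. Since the animals have yet to be sampled, the remedy costs one extra tube each. Every animal should be bled just before the 8 am feed, and that plasma should be processed and assayed as planned and used for the clinic's decision.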